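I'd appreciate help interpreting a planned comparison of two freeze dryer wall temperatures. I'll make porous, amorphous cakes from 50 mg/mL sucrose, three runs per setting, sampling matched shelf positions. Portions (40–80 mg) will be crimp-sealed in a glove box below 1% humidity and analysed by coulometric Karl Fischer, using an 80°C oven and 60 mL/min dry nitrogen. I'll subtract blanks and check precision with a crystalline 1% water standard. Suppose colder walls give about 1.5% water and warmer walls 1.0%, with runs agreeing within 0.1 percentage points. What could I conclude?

Let's start with how much water we have. A 60 mg portion holds 900 µg at 1.5% and 600 µg at 1.0%. That 300 µg gap is comfortable for coulometry and well above the blank variation we'd expect with dry handling and sealed vials.

Next we should ask whether 80°C gets the water out, since that is a mild oven setting. To create the whole difference, the warmer-wall cakes would have to hide an extra third of their water, despite having the same composition. Our material has open pores and walls roughly a micrometre or a few thick, and dry nitrogen continually removes the vapour. Its glass transition is roughly 55–65°C at these moisture contents and in the 70s when dry, so water is mobile at 80°C and has little distance to travel. Softening could close some pores and slow the tail of the release, but titrating until drift returns to baseline should leave only a small remainder, similar in both groups. That might lower both values slightly, but is very unlikely to produce a half-point gap.

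What about the standard? A crystalline material releases water differently and may need a higher temperature, so we run it as its certificate specifies. It then checks the instrument, while the cakes' own release curves tell us whether extraction has finished. That distinction doesn't weaken the comparison.

So we can conclude that, for this cycle and these shelf positions, warmer walls give drier cakes by about 0.5 percentage points, or a third less residual water. The difference is about five times the spread between runs, and we can reasonably report 1.5% and 1.0% as measured by oven Karl Fischer at 80°C. The likeliest explanation is that extra radiant heat warms the product, finishing sublimation earlier and promoting desorption.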